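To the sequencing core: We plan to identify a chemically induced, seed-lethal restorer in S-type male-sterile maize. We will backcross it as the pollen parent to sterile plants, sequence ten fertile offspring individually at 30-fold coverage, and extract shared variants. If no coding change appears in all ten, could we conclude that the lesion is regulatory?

Not on that evidence. Your search admits only variants with a flawless record, and a criterion drawn from the expected case hides real cases that depart from it. Native claudin-23, a junction protein, can run far above its predicted size on blots, probably as an assembly, so trimming the membrane to the prediction makes it seem absent.

Here the trimming is done by "all ten". One plant fertile for another reason would remove a causal coding change and send you searching promoters.

In this cytoplasm, new restorers arise at many loci, and pollen transmission selects them. That is known from transposon-tagging families. Your rate may differ, but the selection is the same.

Ask us for variants present in at least eight of ten, a provisional cutoff. Recheck each absence by PCR and Sanger sequencing, then cross true noncarriers to an S-cytoplasm heterozygote for your restorer. About half defective kernels means allelism and weighs against the variant. If the kernels are normal, keep it.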